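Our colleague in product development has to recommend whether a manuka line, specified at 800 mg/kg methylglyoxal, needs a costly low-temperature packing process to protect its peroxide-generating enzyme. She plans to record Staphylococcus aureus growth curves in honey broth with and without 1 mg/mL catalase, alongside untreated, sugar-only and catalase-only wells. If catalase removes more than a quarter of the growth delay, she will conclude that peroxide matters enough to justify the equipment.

The purchase depends on a figure that this plan could inflate. Catalase at her dose usually shortens the delay from reagent methylglyoxal (MGO) in broth containing no honey at all. Her catalase-only wells cannot expose that effect because they contain no MGO. It remains unsettled whether the rescue occurs within real honey.

She should add replicate MGO cultures, with and without catalase, matched to each dilution. For this honey, every 1% w/v corresponds to 8 mg/L. Using doses that delay growth but still permit it, she should compare times to 10% of maximal absorbance.

The hours catalase removes from the honey delay are her upper estimate for peroxide. If it also shortens the MGO delay beyond replicate scatter, she should report that rescue and subtract those hours, stopping at zero, for a lower estimate. This range is an unvalidated first correction, which assumes that delays add and that reagent MGO behaves like honey's own.

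She can then divide both ends by the honey's delay without catalase. If even the lower end exceeds a quarter, her criterion is provisionally met. If the range straddles a quarter or falls below it, she should not recommend the purchase on this assay.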